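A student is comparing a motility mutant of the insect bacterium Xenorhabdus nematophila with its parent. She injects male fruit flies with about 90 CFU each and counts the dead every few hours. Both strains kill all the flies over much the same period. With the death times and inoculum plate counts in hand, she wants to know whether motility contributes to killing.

Each death follows from injected cells escaping host defenses and multiplying. As a simplified model, let the number injected be Poisson with mean m, and let each cell independently start a lethal infection with probability p. Survival is then S = exp(−mp).

When mp is large, S is nearly zero even if a mutation halves p. If established infections grow alike, death times also differ little. Only severe defects stand out, so detecting one cannot validate another mutant's negative result.

Now reduce mp to 3. The formula gives 5% survival for the parent and 22% when p is halved, making the same defect visible.

She should therefore dilute in threefold steps to 90–95% parental mortality, then compare strains there and threefold higher by log-rank test. She needs plate-matched doses, over 50 flies per group, and about four days of observation. The uninfected fraction, exp(−m), sets a floor, being negligible at 10 CFU but 5% at 3 CFU.

This mechanism is plausible but unproven, so her own titration must set the doses.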